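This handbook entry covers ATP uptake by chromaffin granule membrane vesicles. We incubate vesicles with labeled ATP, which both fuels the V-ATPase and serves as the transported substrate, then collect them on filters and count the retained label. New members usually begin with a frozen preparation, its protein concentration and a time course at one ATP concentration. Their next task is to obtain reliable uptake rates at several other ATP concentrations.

Retune chloride whenever you change ATP. Uptake rises and then falls with external chloride, and the optimum climbs roughly linearly between 0.5 and 8 mM ATP. Reusing one buffer can therefore inhibit your low-ATP samples or underactivate your high-ATP samples.

1. Choose the ATP concentrations and maintain them with creatine phosphate and creatine kinase, because little ATP accumulates without regeneration. Avoid the pyruvate kinase system, since about 20 µM phosphoenolpyruvate halves uptake.

2. List every anion in the mixture. About 3 mM sulfate or phosphate halves uptake, and bromide mimics chloride at lower concentrations. Supply magnesium as acetate, using 5 mM for 1 mM ATP. Balance salts with acetate or gluconate, which are tolerated at 100 mM.

3. At each ATP concentration, test 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride. Subtract matched concanamycin or bafilomycin blanks, because about 40% of the signal can be independent of the pump. If you cannot titrate, pair 1 mM ATP with 5 mM chloride.

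4. Find each peak and fit optimal chloride = a + b × [ATP]. Expect roughly 10 to 20 mM at 4 to 8 mM ATP. Use the line only within your measured range. Any Km obtained at fixed chloride includes the shift and applies only at that chloride concentration.

5. Measure membrane potential with oxonol V. About 70% of its signal should survive at 100 mM chloride, where uptake is essentially gone, so lost potential cannot explain the collapse. Lower the chloride, since neither ammonium nor nigericin restores uptake.

6. Run a chloride-free control with potassium acetate and nigericin. Substantial uptake should remain, because chloride regulates transport without being essential.

These guide values are for bovine vesicles and rest on limited replication, so confirm them in your batch. The cause of the shift is unknown, and free magnesium may contribute. Do not apply the curve to purified transporter in liposomes driven by a potassium diffusion potential.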